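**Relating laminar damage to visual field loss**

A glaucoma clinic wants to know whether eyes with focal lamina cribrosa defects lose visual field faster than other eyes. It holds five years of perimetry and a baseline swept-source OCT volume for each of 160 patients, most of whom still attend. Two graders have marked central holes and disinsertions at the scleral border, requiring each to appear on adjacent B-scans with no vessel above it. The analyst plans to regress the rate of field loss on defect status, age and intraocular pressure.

The regression depends on correct defect labels, so verify the disinsertions first. Conventional OCT detects only light whose polarization matches the reference beam. Birefringent scleral collagen alters that polarization and can leave a nearly vertical dark band across an intact insertion. The band needs no vessel, survives averaging, and can recur in adjacent slices and en face. It can therefore satisfy both graders' rules.

Begin by finding out whether the scanner has polarization-diversity detection, which records two orthogonal channels. A swept source does not guarantee this. If necessary, recall the flagged patients for dense volumes on a suitable instrument, remembering that their anatomy may have changed since baseline.

With reference powers balanced, reconstruct two images from the complex signals. The image |E1 + E2|² imitates conventional OCT, while |E1|² + |E2|² is independent of polarization. Where shadows obscure the lamina, convert both to attenuation using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity beneath it, and Δ is axial pixel spacing. This conversion leaves birefringence artifacts in place.

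Now make the decisive comparison. Find the graded gap in the conventional-style image, so that a wrong slice cannot pass for a vanished gap. Then view that slice in the polarization-independent image. Relabel a gap that fills in as artifact, and retain one that persists without shadowing. Confirm on paired en face views before fitting the model.

If rescanning is impossible, name the device and report marginal gaps as suspected defects, with birefringence artifact not excluded. Count them apart from central holes, and refit with some reclassified as intact to see whether the association holds. Most gaps will probably be real, but the evidence is too thin to supply a correction factor, and instruments may differ.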